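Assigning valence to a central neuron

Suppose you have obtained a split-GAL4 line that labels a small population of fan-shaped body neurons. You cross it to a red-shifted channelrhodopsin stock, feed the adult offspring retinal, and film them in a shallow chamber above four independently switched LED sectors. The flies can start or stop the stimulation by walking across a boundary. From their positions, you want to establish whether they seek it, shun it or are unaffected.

The most consequential choice is the baseline. An even distribution looks like indifference, but flies can prefer red light without any target activation. In particular, empty split-GAL4 flies carrying the effector can be attracted under conditions in which empty conventional GAL4 flies are not. If your baseline were +0.25, a line scoring zero would have an effect of −0.25. Neither extra replicates nor alternating the lit sectors would correct a comparison with zero.

1. Cross a stock bearing both enhancerless hemidrivers, preferably at your line's insertion sites, to the same effector stock. Withholding retinal is a useful extra check but does not replace this cross.
2. Raise both genotypes alike, give them the same retinal food, and test them in alternation at one light setting.
3. Allow 30 seconds to settle. Light two opposite sectors for 30 seconds, rest for 30, and light the other pair for 30.
4. Calculate PI = (number in light − number in darkness) / total. Average the closing five seconds of the two exposures to obtain a single value for each group.
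5. Subtract the control mean from the experimental mean. The standard error of this difference is √(s₁²/n₁ + s₂²/n₂), with s the standard deviation and n the number of independent groups of each genotype. Adjust for multiple comparisons if you test several lines.
6. Interpret a reliable decrease as relative avoidance and a reliable increase as relative approach. Conclude that the effect is negligible only if its confidence interval fits within a previously chosen margin. Without the control, describe the distribution and assign no valence.

Plot both genotypes over time and look for daily baseline drift. Confirm an effect with another driver, ideally on another rig, and examine brain and nerve cord for stray expression. After a null result, a proven driver verifies stimulation but supplies no baseline.

The control attraction rests on sparse evidence, with no established cause or general size. Your own matched control may sit tightly at zero, in which case the two analyses will largely agree.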